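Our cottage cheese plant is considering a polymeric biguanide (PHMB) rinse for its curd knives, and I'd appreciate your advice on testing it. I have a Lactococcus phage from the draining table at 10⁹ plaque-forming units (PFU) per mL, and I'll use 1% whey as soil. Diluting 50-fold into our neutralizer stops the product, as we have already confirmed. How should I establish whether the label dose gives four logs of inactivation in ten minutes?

Most people would count one good plate at ten minutes and compare it with the control. With PHMB, that can flatter the product, because surviving phages may clump and a whole clump scores as one plaque. Confirming neutralization says nothing about what happened while the sanitizer was active.

Instead, run three independent trials with water controls, starting from at least 10⁷ PFU/mL. Withdraw samples before dosing and after 2, 10, 20 and 30 minutes, handling them identically. Plate successive tenfold dilutions beyond where you expect plaques to vanish, as dilution may release phages from clumps. For each, calculate PFU/mL = plaques × 50 ÷ (mL plated × dilution).

A sample's dilutions should agree on its titer, and later samples should not exceed earlier ones by more than the control fluctuates. If so, quote log₁₀(control ÷ treated) as a PFU reduction. If titers repeatedly jump around, state that inactivation cannot be quantified and aggregation is suspected. Give the highest well-supported titer from ten minutes on as minimum survival. Anything above one ten-thousandth of the control misses your target.

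This concern rests on few products and phages, so check yours by electron microscopy. Empty heads and broken tails would show real destruction.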